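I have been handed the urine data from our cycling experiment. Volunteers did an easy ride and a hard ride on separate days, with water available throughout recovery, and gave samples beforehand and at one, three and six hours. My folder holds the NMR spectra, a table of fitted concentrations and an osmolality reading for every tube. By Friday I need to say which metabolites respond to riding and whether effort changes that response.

Before dividing by osmolality, I must establish that each metabolite is quantifiable in the most watery samples and dilutes with the urine. I'll inspect those peak fits, then plot log raw concentration against log osmolality, looking for slopes near one, also within each ride and time point. Anything unreliable or clearly flat stays out of the normalized table. Riders probably drank more after working harder, and if osmolality drops to a quarter, division quadruples a steady signal, even noise or a filled-in constant. I would be reporting thirst as metabolism.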